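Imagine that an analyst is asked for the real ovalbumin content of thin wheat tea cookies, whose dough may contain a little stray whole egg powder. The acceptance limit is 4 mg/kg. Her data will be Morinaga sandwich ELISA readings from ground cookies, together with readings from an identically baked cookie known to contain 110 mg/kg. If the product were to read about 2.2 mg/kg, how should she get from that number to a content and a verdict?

A quick correction with the 110 mg/kg cookie would give just under 3 mg/kg and a pass, when the content is probably near 6. The error follows from how a reading arises.

A cookie containing c gives a reading y = r(c) × c, where r(c) is the fraction recovered. A reference containing H measures only r(H). The corrected result is therefore

y/r(H) = c × r(c)/r(H).

For this kit in baked wheat cookies, r is around four fifths at 60–110 mg/kg and a little above a third at a few mg/kg. Nobody knows why it falls, but the ratio is about one half, and replication cannot remove that bias.

Now choose a reference at the limit L. It reads r(L) × L, exactly what a matching product at the limit should read. Comparing the two readings thus requires no assumption about recovery at higher levels. This leads to the procedure.

First, hold the product. Add whole egg powder to clean tea cookie dough, for instance through a diluted premix, aiming at 2, 4 and 8 mg/kg, and leave one batch blank. Bake them all like the product.

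Second, calculate each true level as ovalbumin added over finished mass. For example, 4 mg in dough that bakes down to 1 kg gives 4 mg/kg.

Third, extract and assay the references and samples together.

Fourth, as a first approximation, treat the response as straight between neighbouring references (c1, y1) and (c2, y2). Then (c − c1)/(c2 − c1) = (y − y1)/(y2 − y1), so

c = c1 + (y − y1)(c2 − c1)/(y2 − y1).

Verify this with an independently prepared 4 mg/kg reference, and make no extrapolation below the lowest level.

Finally, subtract the product's reading from that of the reference at the limit. She should release the cookies if the difference is positive and exceeds the measurement uncertainty, and withhold them otherwise.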